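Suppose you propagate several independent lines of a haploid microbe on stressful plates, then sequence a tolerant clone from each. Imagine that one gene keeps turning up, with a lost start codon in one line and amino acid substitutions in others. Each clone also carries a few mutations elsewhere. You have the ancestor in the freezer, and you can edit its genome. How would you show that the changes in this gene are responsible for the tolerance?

Most of you will say that the gene looks broken, so we should knock it out. But consider PMR1 in haploid S288c yeast. On high-NaCl plates, evolved missense and start-loss alleles make cells resistant, while the knockout makes them more sensitive than wild type. Trust that knockout and you throw away the right gene.

Perhaps the evolved alleles keep some protein or regulatory sequence that the knockout removes, or perhaps they really are dead and the knockout also upsets a neighbouring gene. You can test causality without choosing between those accounts, by putting the very same mutations into the ancestor.

In a new system, start small. Rebuild one apparent null at its native locus. If that requires a marker, put the same insertion in your wild-type control. Spot tenfold dilutions of ancestor, reconstruction, evolved clone and knockout side by side, both on unstressed medium and on the medium you selected on. If reconstruction and knockout both match the evolved clone, the knockout can stand in. Otherwise, rebuild several alleles, including a missense change, and repeat the plates.

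Be strict about the medium. The PMR1 knockout and the evolved alleles all resist lithium, and all raise an ENA1 sodium exporter reporter, so either assay would hide their disagreement on NaCl.

What if a reconstruction gives only part of the tolerance? In an organism like yeast, one option is to backcross the evolved clone to an unevolved strain. Mostly 2:2 tetrads point to a single locus. Pool at least 18 resistant spore clones in equal cell amounts, do likewise for sensitive ones, and sequence the pools separately. A single causal variant and its tightly linked neighbours approach 100% and 0% of reads respectively, while unlinked passengers sit near half.

When a rebuilt allele does match its evolved clone under the selecting condition, call it sufficient, even if the knockout goes the other way.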